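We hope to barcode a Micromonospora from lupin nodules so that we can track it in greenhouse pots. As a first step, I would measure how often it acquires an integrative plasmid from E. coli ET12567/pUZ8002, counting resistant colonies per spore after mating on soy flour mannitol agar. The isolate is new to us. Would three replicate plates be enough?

Replicates cannot reveal an unsuitable agar. In the related actinomycete Streptomyces sp. MC1, pSC001 matings fail on soy flour mannitol but work on casein starch agar, where donor S17-1 typically yields 10 to 30 times more than yours. Should your isolate share that behavior, three blank plates would mislead you. Split one spore batch across both agars with each donor, adding 10 mM MgCl₂ throughout and including plasmid-free donor controls. Verify colonies by PCR across both integration junctions. Replicate your original pairing if it supplies enough clones, and the highest-yielding one if it doesn't.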